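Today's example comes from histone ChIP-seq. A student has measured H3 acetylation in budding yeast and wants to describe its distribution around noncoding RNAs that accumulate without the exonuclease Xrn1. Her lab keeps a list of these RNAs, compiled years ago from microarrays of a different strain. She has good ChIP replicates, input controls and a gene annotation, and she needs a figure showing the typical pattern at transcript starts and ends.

Most people would line up the whole list and take the mean. Yet any stable transcripts listed by mistake bring their own chromatin with them. Where true members are flat, that minority can create the only peak you see. She must therefore ask whether each entry really accumulates without Xrn1.

First, she obtains replicated, strand-specific RNA-seq of wild-type and xrn1Δ cells in her background and medium. She scales coverage per ten million mapped reads and averages replicates.

Second, she calculates (mutant + 1)/(wild type + 1) at every base. A sustained rise of about twofold or more confirms an entry. That threshold is borrowed from exosome targets, so she also tries values either side.

Third, if she can, she calls transcripts afresh from the ratio with a hidden Markov model favouring long runs. She removes snRNAs, snoRNAs, rRNAs and genotype artefacts, then joins same-strand fragments, starting with a 450 bp gap or setting it by RT-PCR. She discards calls below 100 nucleotides or in the bottom third of nonzero mutant coverage. A call matches an entry when they overlap by at least 25% of either length.

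Fourth, she compares coverage and fold change between the groups. Plenty of reads with no rise counts against membership, while few reads settle nothing. Neither proves stability, since another nuclease could be responsible for decay.

Fifth, and this is what matters most, she plots the full list, the confirmed entries and the unconfirmed entries separately. She uses unscaled 500 bp windows around each end, alongside coding genes and stable noncoding RNAs.

Finally, she describes the class from confirmed entries alone, checking surviving features against neighbouring genes and fragmentation bias. She compares her boundaries with independently mapped ends and ideally repeats in another strain. Ragged ends smear signals, so a flat curve means only that no well-defined feature appears.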